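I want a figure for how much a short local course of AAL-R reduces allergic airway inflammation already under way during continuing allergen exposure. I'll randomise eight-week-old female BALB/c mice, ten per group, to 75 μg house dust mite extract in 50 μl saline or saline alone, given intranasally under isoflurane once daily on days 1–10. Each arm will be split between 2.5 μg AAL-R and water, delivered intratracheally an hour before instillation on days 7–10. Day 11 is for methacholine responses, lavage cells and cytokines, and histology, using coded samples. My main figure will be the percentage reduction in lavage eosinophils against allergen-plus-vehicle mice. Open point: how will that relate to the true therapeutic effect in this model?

The detail to weigh is the day 7 start. If six allergen doses left the airways essentially unaffected, AAL-R would be preventing inflammation, and the figure could overstate its value as a treatment. That is unlikely with this schedule. House dust mite extract supplies its own adjuvant activity, provoking epithelial signals and granulocyte recruitment within the first day or two. T cell priming in the draining nodes takes roughly three to five days, and 75 μg daily is a substantial exposure. By day 7, the mice will have received 450 μg, and in this Th2-prone strain sensitisation and eosinophil recruitment should be under way. The response will still be building, which fits the aim of treating ongoing inflammation during continued exposure.

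The comparison also suits that aim. Both allergen groups have the same history before treatment, then share the anaesthesia, intratracheal dosing and remaining allergen doses. The saline groups show the background and any effect of AAL-R on uninflamed airways, while randomisation and coding guard against allocation and counting bias.

The percentage reduction should therefore be a fair estimate of the therapeutic effect of this four-day course on day 11 airway eosinophilia, subject to ordinary sampling error. It captures both reduced further recruitment and any faster loss of cells already present, since both are benefits of treatment during exposure.

Calculate it from absolute eosinophil counts as 100 × (1 − mean for allergen plus AAL-R ÷ mean for allergen plus vehicle), and give a 95% confidence interval, which may be fairly wide with ten mice per group. Report it as the reduction relative to vehicle after treatment on days 7–10, with histology, cytokines and methacholine responses showing how far the benefit extends to tissue inflammation and airway function.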